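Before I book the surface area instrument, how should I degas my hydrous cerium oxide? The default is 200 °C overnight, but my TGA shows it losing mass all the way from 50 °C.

I would skip the default and degas at about 80 °C under vacuum for 12 to 16 hours. Hydrous ceria loses adsorbed water and structural hydroxyls over overlapping ranges, so there may be no clean TGA plateau. At 200 °C you risk coarsening it and measuring a different solid from the one you use.

Pre-dry the powder in a desiccator, then weigh out enough for 10 to 20 m² of surface, typically 150 to 250 mg. Evacuate slowly so the fines stay in the tube, hold for an hour at room temperature, and ramp at 1 to 2 °C per minute. It is ready when it passes the instrument's outgassing test, or the mass changes by less than about 0.1% over two more hours. Backfill with nitrogen and use the degassed mass in the calculation.

Before booking, hold a portion at 80 °C in the TGA for several hours. If the mass levels off, overnight should be enough. If it keeps drifting, allow 24 hours before trying more heat.

Book enough time to measure one portion after successive degassing at 50, 80 and 120 °C. Areas within about 5% mean the choice hardly matters. A rise usually means water was still blocking pores, while a fall suggests the structure is changing. Use the lowest temperature that gives a stable area, or report the series if none does.

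If even 80 °C alters it, use 24 to 48 hours under vacuum at room temperature to 40 °C. Flowing dry nitrogen also works if you have no vacuum station, though it clears micropores more slowly. Keep 200 °C for material that has already been calcined or will be used that hot.

These oxides are often microporous, so collect points below a relative pressure of 0.05 and choose the BET range by the Rouquerol criteria. Tell the operator your temperature in advance, since degas ports sometimes share a heater, and report it with the result.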